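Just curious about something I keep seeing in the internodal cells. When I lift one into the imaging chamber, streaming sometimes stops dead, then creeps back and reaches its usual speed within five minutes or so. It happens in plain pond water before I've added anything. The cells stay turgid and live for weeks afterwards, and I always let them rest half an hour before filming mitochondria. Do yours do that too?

I don't have cells of my own, but yes, that is entirely normal for Chara and Nitella internodes. A bump or slight bend during transfer can trigger an action potential, which lets calcium into the cytoplasm. That temporarily inhibits the myosin driving the flow, so streaming stops within about a second, then creeps back as the calcium is pumped away.

It only happens sometimes because the stimulus has to cross a threshold, and some lifts are gentler than others. Recovery within five minutes, good turgor and weeks of survival all say your cells are healthy, and half an hour's rest is ample for filming mitochondria.

The same thing can happen if you knock the chamber or change solutions abruptly, so make any additions gently and at the same temperature. Otherwise, carry on as you are.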